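Dear colleague,

Linkage testing in single-cell sequencing exists to separate real deletions from artefacts. Ideally, every read from the affected chromosome shows the deletion. But alignment errors make a few look normal, so requiring unanimity discards many true deletions.

Something similar happens when chemists build libraries of sugar-bearing peptides. One program's default export keeps only sugars listed in a reference database, and the sample looks less varied than it is. Each rule describes most real cases and is enforced on all of them.

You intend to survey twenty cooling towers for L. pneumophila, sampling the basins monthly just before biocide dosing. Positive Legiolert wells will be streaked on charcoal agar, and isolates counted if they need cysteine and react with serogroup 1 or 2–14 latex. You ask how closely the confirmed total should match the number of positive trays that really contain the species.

Your isolates must also have a flawless record, and such a demand selectively removes the nonconformists. A little growth without cysteine is your stray normal read, and an isolate that latex doesn't recognise is your unlisted sugar. I suspect your total will run low, making the towers seem cleaner than they are.

In groundwater, some L. pneumophila grow slowly and sparsely without cysteine, keep doing so on subculture, and fail both latex reagents. The cause is unknown, and the evidence is narrow and doesn't cover towers, so you need to check. Log typical colonies with that pattern as presumptive L. pneumophila, then run mip qPCR or duplicate MALDI-MS, requiring one score above 2.00. Count any that either method identifies. Their number should show whether this loss affects your towers.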